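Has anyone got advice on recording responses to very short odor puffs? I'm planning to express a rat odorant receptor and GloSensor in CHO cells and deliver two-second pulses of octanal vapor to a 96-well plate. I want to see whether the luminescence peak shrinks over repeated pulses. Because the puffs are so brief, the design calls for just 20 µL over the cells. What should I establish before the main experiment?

Establish whether you can afford that shallow layer. For consensus OR5A2 and OR9Q2 in HEK293T cells, 20 µL yields only about a third of the vapor peak obtained with 50 µL, despite the shorter path for the odorant. With a different receptor and cell line I would normally just start at 50 µL, but your brief pulses justify a pilot.

On a single plate, give identical puffs to wells holding 20 and 50 µL, with unstimulated blanks for each volume. In parallel wells, pipette forskolin directly into the medium, reaching the same final concentration at final volumes of 20 and 50 µL. That raises cAMP without involving vapor delivery or the receptor. Subtract the appropriate blank at each time point and compare peaks.

If both vapor and forskolin responses drop at 20 µL, investigate the cells or reporter. If only the vapor response drops, investigate delivery or the receptor. In either case, work at 50 µL meanwhile. If the vapor response holds up, run your pulse series with 20 µL in every well.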